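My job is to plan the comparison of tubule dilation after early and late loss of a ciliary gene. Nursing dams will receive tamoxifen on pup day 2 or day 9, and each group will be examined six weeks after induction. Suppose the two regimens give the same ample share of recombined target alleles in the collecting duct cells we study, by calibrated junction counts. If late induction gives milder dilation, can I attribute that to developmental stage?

The matching junction counts are what matter to me. I would worry if all we had were matching doses, since a maternal injection can delete far less in older pups, and fewer mutant cells could pass for a less vulnerable stage. Here deletion is adequate and comparable at the target locus in the relevant cells. Counting the chromosomal junction also avoids mistaking excised circles for intact alleles, and both groups get six weeks to develop disease. I'll compare dilation as planned, accounting for litter, and read a difference as an effect of stage.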